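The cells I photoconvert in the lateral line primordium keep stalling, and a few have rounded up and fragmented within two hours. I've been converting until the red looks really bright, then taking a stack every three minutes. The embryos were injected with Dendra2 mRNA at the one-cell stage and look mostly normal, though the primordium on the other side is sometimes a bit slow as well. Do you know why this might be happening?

The likeliest cause is phototoxicity from the conversion. Red signal levels off while violet light damage keeps accumulating, so converting until it looks really bright can easily overdose the cells. Rounding and fragmentation suggest they are dying. The occasionally slow opposite side hints at a milder, additional problem.

1. Reduce the conversion dose first. Try a half, a quarter and a tenth of your present exposure, using short, low-power pulses on a small region. Keep the lowest dose you can track. Plenty of green should remain, and you can recover red signal by opening the pinhole to about 2 Airy units.
2. Lighten the time-lapse, which may be finishing off stressed cells and also illuminates the far side. A stack every 6 to 10 minutes at 2 to 3 µm steps is usually enough to follow migration. Use mainly 561, with minimal 488, and check that 405 is off.
3. Check the mounting, since cold, excess anaesthetic or compression can slow both sides. Aim for 28.5 °C at the dish, about 0.016% buffered tricaine and 0.6 to 0.8% low-melting agarose, cooled before embedding.
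4. Consider the injection if unmounted embryos are slow too. Try 50 to 100 pg of clean mRNA, or half your current amount, and discard abnormal embryos.

To separate these in one session, mount a few siblings in each of four groups: converted and time-lapsed, converted only, time-lapsed only, and neither. Include some uninjected embryos, and measure the groups without time-lapse in transmitted light at the start and after three hours. A healthy primordium covers roughly 60 to 80 µm an hour. Death after conversion alone implicates the conversion dose, while stalling with time-lapse alone implicates imaging. Slowness without either points to mounting, or to the injection if uninjected siblings are fine.

If a safe dose is too dim to follow, switch to H2B-Dendra2, which concentrates the signal in nuclei and makes individual cells much easier to track.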